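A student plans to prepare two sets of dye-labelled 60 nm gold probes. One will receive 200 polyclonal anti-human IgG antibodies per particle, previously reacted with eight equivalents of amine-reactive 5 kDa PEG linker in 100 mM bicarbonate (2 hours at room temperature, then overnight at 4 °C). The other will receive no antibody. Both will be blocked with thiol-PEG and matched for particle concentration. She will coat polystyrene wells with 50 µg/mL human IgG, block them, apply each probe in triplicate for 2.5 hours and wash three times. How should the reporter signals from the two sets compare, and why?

The reporter signal after washing depends on how many particles remain in each well. Coating at 50 µg/mL should saturate the polystyrene with human IgG, giving the antibody probes abundant targets, while the antibody-free probes can remain only by nonspecific adsorption.

One concern is that the linker could modify lysines near the binding sites, or that its PEG chains could shield them. However, an IgG has roughly 80 to 90 lysines, mostly away from those sites, and hydrolysis competes with coupling in bicarbonate, so eight equivalents should attach only a few chains per antibody. Some activity may be lost, but erasing the contrast would require nearly every antibody to fail. With 200 offered per particle, even a modest attached and active fraction allows multivalent binding that survives three washes.

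Nonspecific sticking could also narrow the difference, but thiol-PEG on the gold and blocker on the plastic should keep it well below specific binding.

The antibody-bearing probes should therefore give a much stronger reporter signal, with the antibody-free probes near background. Given matched particle concentrations and comparable dye loading, the difference reflects antibody-mediated capture on the immobilised human IgG.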